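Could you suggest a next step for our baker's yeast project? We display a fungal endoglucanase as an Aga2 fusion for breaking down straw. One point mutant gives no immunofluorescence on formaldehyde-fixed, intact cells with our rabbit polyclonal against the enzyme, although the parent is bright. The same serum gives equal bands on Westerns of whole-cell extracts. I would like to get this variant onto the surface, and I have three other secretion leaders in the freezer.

Most people would swap the leader first, but your enzyme may already be outside. A Western presents denatured protein, whereas staining relies on whichever epitopes the folded, fixed enzyme exposes. One substitution may hide them all, even from a polyclonal. The evidence for this is slim and comes from bacteria, so test it in your yeast before changing leaders.

1. Record the mutant as "not detected by this serum".
2. Co-stain intact cells with the serum and an antibody to a tag far from the substitution. Add triple FLAG to both versions if necessary, confirming unchanged expression. Include untagged and nonsecreted controls.
3. Treat unfixed cells with proteinase K, adjusting dose and time until the parent's surface fusion disappears while a protease-sensitive internal protein survives. Stop digestion and blot beside untreated cells. Your serum will work on these denatured samples.

Tag staining or loss of the band shows display, and both together are convincing. Reach for those leaders only if the mutant lacks tag staining and resists shaving, yet is digested after permeabilization. If the tests disagree, leave the question open.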